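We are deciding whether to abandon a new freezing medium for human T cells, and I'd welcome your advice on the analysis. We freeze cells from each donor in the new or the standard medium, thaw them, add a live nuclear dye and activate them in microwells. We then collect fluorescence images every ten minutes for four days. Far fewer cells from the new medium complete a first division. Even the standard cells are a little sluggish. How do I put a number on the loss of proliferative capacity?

The number you need has to come from cells that were not filmed. Freezing in the new medium might leave cells able to divide but less able to withstand four days of dye excitation or an imperfect stage incubator. Using the same microscope settings would not cancel that, and adding donors would simply reproduce it. The sluggish standard cells are a further reason to check, though brisk ones would not have settled the matter.

1. Make two plates from each donor's thaw, each containing cells from both freezing media. Match the dye, activation, density and timing. Film one and leave the other in the culture incubator. This is the step that matters most.

2. Use a readout that works on both plates. For example, identify wells with one cell in a brief brightfield picture at the start, then count how many hold two or more on day four. Confirm with a final nuclear image so that debris is not scored as a daughter cell.

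3. For each plate, calculate the loss as the fraction dividing after standard freezing minus the fraction after the new medium.

4. Take the filmed loss minus the incubator loss. This estimates the extra penalty associated with imaging. For its approximate standard error, calculate p(1−p)/n for each of the four groups, add them and take the square root. Here p is the fraction that divided and n is the number of starting cells. Do this by donor and see whether donors agree.

5. Judge the medium on the incubator loss and its confidence interval. If that interval rules out a loss you would care about, describe the failure as dependent on imaging.

6. In that event, add unilluminated wells on the stage. If they divide well, reduce the exposure. If they struggle, check temperature, gas and evaporation. Verify that the correction restores division before relying on further movies.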